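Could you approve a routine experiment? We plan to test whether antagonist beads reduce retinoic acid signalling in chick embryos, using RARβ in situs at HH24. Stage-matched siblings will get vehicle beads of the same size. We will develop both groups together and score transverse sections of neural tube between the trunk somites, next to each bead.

Most people would first ask about damage from implantation, but your vehicle beads control for that.

I also considered your reliance on a single target gene. An indirect readout misleads when tissue has the activity but cannot produce that particular response. In the tailbud at this very stage, RARβ is faint despite signalling, so an effective antagonist could seem to do nothing. There you would use Crabp2, which has different response elements, and validate it by local inhibition.

However, you are scoring neural tube flanked by somites, where RARβ stains well and is an established reporter. Your controls will have a clear signal for the antagonist to reduce. Keep RARβ, compare the groups at matching axial levels, and run the experiment as written.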